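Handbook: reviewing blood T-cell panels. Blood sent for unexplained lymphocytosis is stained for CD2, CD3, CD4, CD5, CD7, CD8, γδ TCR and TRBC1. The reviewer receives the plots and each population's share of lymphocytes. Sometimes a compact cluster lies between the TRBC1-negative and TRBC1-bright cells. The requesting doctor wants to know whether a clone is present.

1. Report the dim cluster as indeterminate for clonality, because staining for TRBC1 alone commonly creates this pattern, even in benign blood.
2. Regate the suspect αβ cells on other markers, because cells selected for dimness inevitably look uniform.
3. Stain TRBC1 and TRBC2 together and collect at least 200 gated events. This measures both isoforms directly, and over 85% of either indicates restriction. Vβ or TCR rearrangement testing is an alternative.
4. Withhold even "T-cell clone of uncertain significance" until restriction is shown, because that label asserts that a clone exists.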